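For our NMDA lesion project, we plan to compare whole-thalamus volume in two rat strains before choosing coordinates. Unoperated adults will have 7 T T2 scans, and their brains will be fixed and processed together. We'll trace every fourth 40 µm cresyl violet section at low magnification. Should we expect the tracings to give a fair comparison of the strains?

Shrinkage is the usual objection, but processing the brains together removes batch differences from your comparison.

Drawing borders from general tissue contrast does become unreliable when a reaction to injury alters that contrast. After NMDA, one-hour T2 brightness can identify successful lesions yet exaggerate them fivefold. Glia can blur cresyl violet borders so that only half the NeuN-defined damage is traced, and less after long survival. Labs' findings are mixed, so check that when you come to make lesions.

Both distortions need an injury, and these rats are unoperated. They have no oedema or glial scar, and you are following normal anatomical boundaries. Expect a fair comparison. Trace the thalamus on cresyl violet with the same landmarks in both strains, and multiply summed area by 0.16 mm.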